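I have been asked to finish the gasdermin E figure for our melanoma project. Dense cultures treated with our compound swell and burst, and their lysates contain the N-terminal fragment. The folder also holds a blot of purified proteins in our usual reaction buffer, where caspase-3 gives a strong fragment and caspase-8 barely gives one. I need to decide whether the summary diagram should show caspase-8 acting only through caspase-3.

I cannot draw that arrow yet, because these cells may acidify. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, and it appears to bypass caspase-3 in acidified cells. The evidence is thin, so I will check. I will incubate 2 µM substrate with and without 100 nM enzyme at pH 7.4, 7.0 and 6.5, comparing fractions cleaved at 0, 30 and 120 minutes. Then I will measure intracellular pH during treatment and deplete each caspase separately, since both cut at Asp270 and leave identical fragments.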